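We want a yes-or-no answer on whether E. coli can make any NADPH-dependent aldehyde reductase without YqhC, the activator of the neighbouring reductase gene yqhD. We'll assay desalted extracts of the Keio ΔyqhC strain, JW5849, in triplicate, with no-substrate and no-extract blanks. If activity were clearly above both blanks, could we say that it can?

You're interpreting a library deletion right next to a gene that contributes to your readout. A deletion that spills over causes extra loss, which makes the intended gene look more necessary than it is. Your strain does spill over: it lacks the start of yqhD. Anyone using its low activity to show dependence on YqhC would need a narrower deletion.

That error, though, arises when you explain activity that has gone missing. Your claim would rest on activity that remains. These cells have no YqhC whatever the state of yqhD, so any reductase they contain was made without it. Breaking a second gene can't undo that reasoning.

Run the assay as planned. A clear signal above both blanks would show that E. coli can make at least one such reductase without YqhC.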